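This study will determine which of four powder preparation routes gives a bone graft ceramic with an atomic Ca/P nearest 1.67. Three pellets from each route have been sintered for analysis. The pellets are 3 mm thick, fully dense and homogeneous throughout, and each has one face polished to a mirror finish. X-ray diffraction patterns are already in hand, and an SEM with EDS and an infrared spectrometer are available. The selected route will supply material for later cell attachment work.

An EDS spectrum blends everything within the beam's reach, about 1–1.5 µm in dense apatite at 12 kV, and routine quantification assumes that this region is flat and uniform. Rough, layered coatings, such as those on anodized titanium, break that assumption. Their face-on Ca/P can lie up to about 0.5 above cross-sectional values, so they are better ranked from line scans over the outermost 2 µm of a polished section.

The pellets here are polished, homogeneous and far thicker than the sampled depth. A section would only expose another flat face of the same material. The analysis will therefore use conventional face-on spectra, as follows.

1. Each pellet will be cleaned, mounted with its polished face level, given a thin carbon coat and connected to the stub with a conductive track.
2. Five widely spaced area spectra will be acquired per pellet at 12 kV. Acquisition and quantification settings will be the same for every route.
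3. A flat hydroxyapatite reference will be measured at the start and end of each session to reveal instrument bias or drift.
4. Each pellet's Ca/P will be calculated as its mean calcium atomic percent divided by its mean phosphorus atomic percent. The pellet will be the unit of replication.
5. Routes will be summarized by mean and standard deviation, then ordered by the absolute difference between their mean and 1.67. Routes that cannot be distinguished given the variation between pellets will share a rank.
6. The diffraction patterns will be used to identify phases, and infrared spectra will be used to detect carbonate. These checks are needed because tricalcium phosphate has a ratio of 1.5, carbonated apatite can exceed 1.67, and mixed phases can match the target coincidentally.

The route closest to 1.67 will be selected, provided that diffraction confirms hydroxyapatite as its main phase.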